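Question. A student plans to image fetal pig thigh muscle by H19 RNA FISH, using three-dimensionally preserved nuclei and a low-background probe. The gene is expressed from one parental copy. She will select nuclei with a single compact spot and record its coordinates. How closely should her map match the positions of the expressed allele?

Model answer. She is observing a product to locate its origin. Wherever products persist after transfer, the two can disagree. Thus CD3 protein made by T cells turns up on natural killer cells after contact, confusing their identification.

If H19 RNA similarly accumulates elsewhere, her map will include sites containing no allele. The analogy cannot supply the frequency, which is a particular fact about this transcript and tissue.

She should expect a poor match. About three quarters of single H19 spots here lie away from both loci, probably through migration, with no known directional correction. She must call it an RNA map unless RNA–DNA FISH shows coincidence. To test that, she should preserve the signal with tyramide, denature, probe the locus in another colour, and report the fraction of spots within about 1 µm of an allele.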